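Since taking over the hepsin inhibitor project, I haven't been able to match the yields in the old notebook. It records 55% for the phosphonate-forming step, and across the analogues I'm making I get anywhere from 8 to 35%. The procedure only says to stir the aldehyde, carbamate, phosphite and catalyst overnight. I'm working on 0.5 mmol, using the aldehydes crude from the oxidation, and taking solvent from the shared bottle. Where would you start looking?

I'd suspect the crude aldehydes first, since their real content can vary widely and leftover oxidant consumes phosphite. Check each by proton NMR against an internal standard, wash or filter through a short silica plug, and use it that day.

Next is water, since 9 mg is a full equivalent at your scale. Use oven-dried vials, solvent dried over activated sieves and fresh catalyst, at around 0.5 M. Check the phosphite by phosphorus NMR too (triphenyl phosphite appears near 128 ppm).

To separate these, run the notebook's exact substrate, purified, in shared and dry solvent, alongside crude aldehyde in dry solvent. If only your analogues stay low, take a crude phosphorus NMR to exclude purification losses, then try acetic acid at 80 °C for two hours, protecting groups permitting. If any are lysine-like, carry the side-chain nitrogen as an azide and condense at room temperature, since mono-Boc aminopentanal cyclises and di-Boc condenses poorly with Lewis acids.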